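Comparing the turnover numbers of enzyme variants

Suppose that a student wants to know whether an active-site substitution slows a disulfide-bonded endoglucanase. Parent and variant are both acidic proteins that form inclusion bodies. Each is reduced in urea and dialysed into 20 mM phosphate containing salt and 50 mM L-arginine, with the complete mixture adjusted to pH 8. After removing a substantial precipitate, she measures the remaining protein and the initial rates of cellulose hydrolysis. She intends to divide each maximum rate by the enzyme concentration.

That calculation could mistake poor folding for slow catalysis, because soluble protein includes misfolded molecules. Refolding must be settled first. Arginine free base lifts dilute phosphate to about pH 10–10.5, and reversing this rise can remove protection against aggregation. Set the phosphate to pH 8, add 8.71 g/L free base and leave it unadjusted. Refold a little of each enzyme, cold, in this buffer and in a portion returned to pH 8, then choose by total activity at one assay pH. The comparison is essential, since evidence is sparse and alkali damages some proteins.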